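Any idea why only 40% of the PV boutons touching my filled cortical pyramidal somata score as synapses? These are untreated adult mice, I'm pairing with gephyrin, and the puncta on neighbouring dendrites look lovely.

My best bet is that requiring gephyrin is dropping real synapses. Somatic PV synapses, especially small ones, can lack detectable gephyrin, so 40% of confocal contacts is plausible even with good staining. Evidence is mixed, so check in your tissue by adding GABA-A receptor α1 or γ2, with neuroligin-2 as a fallback. Count boutons with receptor between them and the soma, and report the gephyrin-positive fraction separately.

Somatic clusters can also be smaller or dimmer than dendritic ones, so a threshold tuned on those lovely puncta may drop them. A tight soma mask can clip them, and requiring overlap rejects pairs that sit side by side.

Inspect about 30 failed boutons in the raw stack with orthogonal views. If gephyrin is there, tune detection on somatic puncta, expand the mask by about 0.2 µm, and accept partners within roughly 0.5 µm in 3D. Rerun with the gephyrin channel flipped to check that you aren't just adding chance pairs, and don't tune towards complete pairing.

Your bouton count may also be inflated. PV labels passing axons too, and a bouton touching your cell may synapse on a neighbour. Adding synaptotagmin-2 or VGAT excludes axon segments, and scoring near the soma's equator reduces false contacts caused by axial blur.

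If you filled the cells by patching, compare them with unfilled somata at the same depth. A deficit confined to filled cells points to dialysis or damage, so keep fills brief and fix promptly.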